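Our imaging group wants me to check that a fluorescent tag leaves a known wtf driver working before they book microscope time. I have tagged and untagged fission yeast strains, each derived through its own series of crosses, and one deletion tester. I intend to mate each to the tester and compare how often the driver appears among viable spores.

I could blame the tag for something a paralog did. Along either pedigree, gene conversion may have given another wtf gene enough driver sequence to neutralize the poison and lower transmission. The frequency is unknown, so I will check all three strains before mating. That means amplifying the closest paralogs from unique flanks, antidote-only genes first, Sanger-sequencing them end to end, and aligning them with the reference and driver. If one carries a copied tract, I will switch to a verified stock and compare crosses before judging the tag.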